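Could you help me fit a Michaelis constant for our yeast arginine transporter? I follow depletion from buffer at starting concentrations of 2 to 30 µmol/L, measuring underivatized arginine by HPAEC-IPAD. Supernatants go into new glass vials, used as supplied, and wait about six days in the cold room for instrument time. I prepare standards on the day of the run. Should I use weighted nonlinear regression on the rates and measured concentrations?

Unwashed glass produces a signal that co-elutes with arginine in this separation and grows during storage. After six days it could rival your lowest concentration, inflating the fitted constant. Neither weighting nor fresh standards will remove it.

Before fitting, inject water held in those vials for six days, alongside freshly filled ones. Convert the stored blank's peak to apparent arginine, b, which may be around 2 µmol/L but needs measuring locally. Points below 20b carry more than about 5% bias. Repeat those in polypropylene, with matching standards and blanks, and then fit.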